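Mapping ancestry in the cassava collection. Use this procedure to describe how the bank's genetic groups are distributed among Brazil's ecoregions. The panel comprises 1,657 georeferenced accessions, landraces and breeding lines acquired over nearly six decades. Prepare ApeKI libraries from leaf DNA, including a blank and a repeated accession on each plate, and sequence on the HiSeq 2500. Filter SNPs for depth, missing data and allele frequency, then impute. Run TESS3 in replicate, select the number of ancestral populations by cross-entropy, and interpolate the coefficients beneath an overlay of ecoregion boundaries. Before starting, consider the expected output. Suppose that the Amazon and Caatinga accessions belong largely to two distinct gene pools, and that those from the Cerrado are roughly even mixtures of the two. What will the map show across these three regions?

TESS3 estimates ancestry from genotypes while encouraging geographic neighbours to have similar coefficients. Ecoregion boundaries play no part in the fit, so any agreement must come from the accessions and their locations.

Breeding lines could distort the picture if related material is recorded at research stations. That might produce local patches, but overturning a regional pattern would require such material to dominate the region's samples with a different ancestry, contrary to the supposition. Breeding and recent exchange would matter for a claim about historical origins, whereas the aim here is to describe the bank's holdings.

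Spatial smoothing could also suggest admixture between two pure populations. Here, however, the Cerrado accessions are themselves mixed, and genome-wide SNPs should establish that in their individual coefficients. Smoothing will mainly soften boundaries and fill sparsely sampled areas. A mixture of two pools needs no third ancestral population to explain it.

The map should therefore show one ancestry predominating in the Amazon, another in the Caatinga, and a transition across the Cerrado with coefficients near one half for each. Plotting each coefficient's surface will show this most clearly, since a display of only the largest component renders even mixtures as weak shades of either colour.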